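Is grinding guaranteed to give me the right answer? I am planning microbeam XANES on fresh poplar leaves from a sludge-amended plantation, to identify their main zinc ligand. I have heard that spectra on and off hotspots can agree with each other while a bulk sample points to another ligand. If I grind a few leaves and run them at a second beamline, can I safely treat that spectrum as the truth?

No. Grinding fresh leaves is a workable way to obtain a bulk spectrum, but it has not been shown to give a truer answer than the microbeam.

The effect is known in spinach from smelter-contaminated soil, at roughly 1,400 mg zinc per kg dry leaf, where hotspots can look histidine-like and the bulk malate-like. Radish looks mainly histidine-like even in bulk, so poplar needs its own check. The microbeam may miss dilute zinc, but grinding may instead move zinc onto organic acids. Drying, beam damage or an energy offset could contribute too. Changing both preparation and beamline would leave you unable to separate these.

Stay at one beamline and do the following.

1. Calibrate with zinc foil, inspect successive scans for damage, and use identical standards throughout. Zinc histidine has a lower, broader white line than zinc malate, with an edge only about 1 eV lower.
2. Measure on and off hotspots, and locate those points on a representative map's intensity histogram, allowing for thickness.
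3. Divide the background-subtracted counts in the sampled range by the map total to obtain w. A species at fraction f in that range accounts for between w × f and w × f + 1 − w overall.
4. Measure a broad intact area, grind that very tissue, and remeasure. This is the comparison that answers your question.

An intact spectrum that no blend of your points can match indicates a missed pool. Longer counts or summed weak spectra are the first things to try, though they may not recover it. A shift after grinding indicates a preparation artifact, for which I would first try the broad beam on intact leaves. Agreement all round supports treating your points as representative.

Book the single-beamline comparison, report the points as local with their loadings, and base your main-ligand claim on the bulk spectrum checked in this way.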